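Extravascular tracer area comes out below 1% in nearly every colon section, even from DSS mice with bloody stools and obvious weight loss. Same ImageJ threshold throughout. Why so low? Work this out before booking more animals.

My best bet is that the tracer leaked in the mice and then washed out of the tissue. Evans blue and ordinary FITC-dextran are poorly retained through wax processing or aqueous washes, and no threshold will bring them back. I need to check what we injected and every liquid the tissue met.

The candidates, in order:

- Washout fits if the colons were blue or fluorescent at collection. I'll cut any spare snap-frozen tissue at 10 to 20 µm and image it dry, then wash it and image again. A big drop means I should skip the washes or switch to lysine-fixable 70 kDa dextran with PFA fixation.
- The imaging may be missing it. Leaked Evans blue can be invisible in thin brightfield sections even when blood in the vessels looks blue, so I'd use far-red fluorescence (about 620 nm excitation, 680 nm emission).
- The threshold may be consistently too high, especially if I set it on bright vessels. If raw images show submucosal haze outside the mask, I'll reset it from tracer-free colon. I'll also check that background subtraction isn't erasing diffuse signal and that the denominator excludes the lumen.
- Delivery or timing may have failed. Little tracer in saved plasma would point to missed injections. Brightly fluorescent vessels with clean surroundings, even in unwashed tissue, would suggest too short a circulation or too large a tracer.

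I'll overlay masks on raw images first, since that takes minutes, then do the wash test. Adjacent H&E will show whether I sampled inflamed distal colon, as DSS damage is patchy.

If only wax blocks remain, I can stain for fibrinogen or albumin with CD31 and compare extravascular signal against controls, excluding frank haemorrhage. That could answer the question without new mice.

I won't book more until one known lesion reads clearly above control. Any repeat starts as a small pilot with about 30 minutes of circulation, saline perfusion and each colon split lengthwise, half for extraction and half for a frozen Swiss roll.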